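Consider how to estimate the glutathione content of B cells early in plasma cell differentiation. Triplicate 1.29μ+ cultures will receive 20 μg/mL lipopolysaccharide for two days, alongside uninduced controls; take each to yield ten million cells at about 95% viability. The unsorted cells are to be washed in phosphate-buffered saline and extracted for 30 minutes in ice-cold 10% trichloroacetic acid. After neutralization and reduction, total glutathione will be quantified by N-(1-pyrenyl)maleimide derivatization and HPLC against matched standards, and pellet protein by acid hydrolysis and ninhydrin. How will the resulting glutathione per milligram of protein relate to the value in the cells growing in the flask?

Cold trichloroacetic acid ruptures cells, stops their enzymes and precipitates protein, leaving GSH and GSSG in solution. Reduction converts each GSSG into two GSH molecules, so any oxidation to GSSG during handling leaves the total unchanged. HPLC separates the fluorescent glutathione adduct from other thiols, and matched standards account for derivatization yield. Hydrolysis and ninhydrin measure protein from the same extract, so cells lost during washing reduce numerator and denominator together.

The cells are unsorted, which raises the question of whether dead ones distort the result. Dead cells leak glutathione while retaining some protein. Even if all of the dead 5% kept their protein and lost all their glutathione, the estimate would be only about 5% below the live-cell value. The induced and control cultures have the same viability, so that small bias largely cancels in the comparison. A brief saline wash removes serum protein while intact cells retain their glutathione, and ten million cells should supply roughly a milligram of protein and tens of nanomoles of glutathione, ample for measurement.

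The result will therefore closely match the average soluble glutathione per milligram of protein in the flask, expressed as GSH plus twice GSSG. Protein-bound glutathione stays in the pellet, but normally represents only around a percent or so of the total. The day-two and uninduced values can be compared directly.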